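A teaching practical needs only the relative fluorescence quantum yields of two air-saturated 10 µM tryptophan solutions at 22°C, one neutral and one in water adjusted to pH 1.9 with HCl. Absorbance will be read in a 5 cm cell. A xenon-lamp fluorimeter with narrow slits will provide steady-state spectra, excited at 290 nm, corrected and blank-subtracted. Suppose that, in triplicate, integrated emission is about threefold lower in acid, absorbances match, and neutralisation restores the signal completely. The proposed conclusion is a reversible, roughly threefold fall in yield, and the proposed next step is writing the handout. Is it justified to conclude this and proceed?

At 290 nm, 10 µM tryptophan should have an absorbance of roughly 0.04 per centimetre, or about 0.2 in the 5 cm cell. That is large enough for a match to be meaningful, while inner-filter effects in an ordinary fluorescence cuvette are small and equal. With the same absorbed light and practically the same refractive index, the ratio of corrected, integrated emission is the ratio of quantum yields.

Could something else make the acid sample three times dimmer? Decomposition, photobleaching or a dilution error would not be undone by neutralisation, and loss of material should also show in the absorbance. Lamp drift would hardly follow pH through triplicates and then reverse on cue. A spectral shift is handled by integrating corrected spectra, and blank subtraction removes the water Raman band. Both solutions are air-saturated at one temperature, so oxygen and thermal differences are excluded. The HCl contributes only about 13 mM chloride, far too little for such a poor quencher of tryptophan to matter, and that chloride is still there when the signal recovers.

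Had the two signals been equal, I would have wondered about detector saturation, a dominant background or acid that never reached the intended pH. Those faults would tend to hide a difference, and narrow slits, dilute samples and a large reversible response give me no reason to pursue them.

The chemistry also fits. At pH 1.9 the carboxyl group, with a pKa near 2.4, is mostly protonated, making it a better acceptor for electron transfer from the excited indole, and direct proton quenching may contribute. Both routes lower emission while barely altering absorption, and both disappear on neutralisation. Steady-state spectra cannot apportion those mechanisms, but the conclusion makes no claim about mechanism. Nor does it claim an absolute yield, so lifetimes and a reference standard would add nothing the practical needs.

A reversible, roughly threefold fall in quantum yield under these conditions is justified, and the next job is to write the handout.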